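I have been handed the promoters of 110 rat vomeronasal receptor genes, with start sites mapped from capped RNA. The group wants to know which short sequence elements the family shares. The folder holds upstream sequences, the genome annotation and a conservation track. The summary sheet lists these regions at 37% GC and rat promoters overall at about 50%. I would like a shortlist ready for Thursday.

My instinct is to train MEME's background on the flanking DNA. But that model already expects short AT-rich words everywhere, so a modestly enriched homeodomain site could vanish among all the possible motifs. A background from all rat promoters could recover it, though that one may lose other motifs and admit artifacts. So I need both, with composition checked afterwards.

I will drop recent duplicates, search 200 and then 500 upstream bases under each background with identical settings, add Weeder, and pool everything.

Each candidate then gets three tests, corrected for the number of motifs. Does it beat composition? My p is the fraction of 10,000 dinucleotide-preserving shuffles reaching the observed site count. Does it favor the start site? I will compare proximal counts with an equal adjacent upstream window, using a one-sided binomial test at 0.5. Is it conserved? I will compare site bases with other promoter bases by a one-sided rank-sum test.

Motifs passing all three head Thursday's list. I will plot positions before dropping the others, since windows can miss narrow peaks.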